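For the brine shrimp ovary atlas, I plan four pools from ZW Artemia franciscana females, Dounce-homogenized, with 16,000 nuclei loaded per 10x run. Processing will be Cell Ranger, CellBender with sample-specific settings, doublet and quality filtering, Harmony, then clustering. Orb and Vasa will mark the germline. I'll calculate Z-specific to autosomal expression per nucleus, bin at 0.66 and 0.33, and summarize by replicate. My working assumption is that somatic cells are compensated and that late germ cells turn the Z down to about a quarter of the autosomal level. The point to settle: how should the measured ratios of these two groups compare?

I am comparing two ratios, so I first ask which errors cancel. Capture efficiency and library scaling affect Z and autosomal counts together within a nucleus. Provided I use linear counts and fixed gene sets, including zeros, a difference in depth does not shift the expected ratio. Harmony adjusts the embedding used for clustering and leaves those counts alone.

Ambient RNA does not cancel so neatly. Douncing releases cytoplasmic RNA, and if late germ nuclei contain little RNA of their own, background will form a larger share of their counts. Taking the background ratio as 1, a true 0.25 becomes roughly 0.25 plus 0.75 times the contaminating fraction. About 11% residual contamination would move it to 0.33, but reaching 0.66 would take about 55%. After sample-specific CellBender correction and doublet removal, the first is conceivable and the second unlikely for a distinct germline cluster. Ambient Orb and Vasa could likewise mislabel individual nuclei, but are much less likely to misidentify a whole cluster enriched for both.

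Counting noise also differs between the groups. As a rough example, if the region normally supplies 2% of transcripts, a nucleus with 1,000 UMIs gives about 20 Z counts when compensated and five when repressed. Five counts carry about 45% noise, so a sizeable minority of repressed nuclei will cross 0.33, while very few will cross 0.66. That blurs the bins but barely affects a replicate mean.

Under the working assumption, I expect late germ cells to measure clearly lower in all four pools, at about 0.25 to 0.35 against roughly 1 in somatic cells, a three- to fourfold difference. Most somatic nuclei should lie above 0.66, with late germ nuclei concentrated below 0.33 and spilling into the middle bin. I would report the continuous ratios alongside the bins, since the gene sets may put the somatic baseline somewhat away from 1.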